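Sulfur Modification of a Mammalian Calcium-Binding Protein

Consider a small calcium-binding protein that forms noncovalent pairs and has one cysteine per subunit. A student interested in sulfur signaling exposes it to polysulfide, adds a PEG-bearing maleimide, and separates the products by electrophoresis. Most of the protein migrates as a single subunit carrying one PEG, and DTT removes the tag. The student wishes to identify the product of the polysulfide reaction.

Two different products can give this result. One is a free persulfide or longer sulfur chain. The other is a sulfur-bridged dimer that comes apart during labeling. Because that conversion can be complete, the absence of dimer after labeling cannot decide between them.

The student should divide freshly treated protein into three portions. The first receives no label, the second receives 1–5 mM maleimide-PEG, and the third receives the label followed by excess DTT. All are run together, unboiled, on non-reducing SDS-PAGE.

The first portion establishes the protein's prior form. Its dimer intensity, divided by the sum of its dimer and monomer intensities, estimates crosslinking. Monomer here supports the persulfide interpretation, whereas dimer that turns into tagged monomer in the second portion suggests a labile bridge. A copper-oxidized sample is no substitute, because ordinary disulfides withstand the label.

Intact masses provide further support, with 32 Da added per sulfur and 89 Da per persulfide trapped by iodoacetamide. Bridge cleavage is inferred from qualitative work on a single repressor, so each new protein needs its own comparison.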